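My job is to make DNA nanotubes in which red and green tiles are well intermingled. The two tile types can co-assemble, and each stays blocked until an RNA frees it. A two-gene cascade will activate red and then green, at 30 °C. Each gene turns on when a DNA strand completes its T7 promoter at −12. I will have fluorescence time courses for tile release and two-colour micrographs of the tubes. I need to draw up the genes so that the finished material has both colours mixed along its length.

My default would be to keep each template strand whole, since that is what the polymerase copies, and let the activators complete the other strand. That would work against me here. A non-template nick at −12 slows transcription compared with a template nick, and release by the RNA takes about twice as long. With that nick in the second gene, the colours end up largely segregated. With a template nick there, they end up mixed.

So the second gene matters most, and I will proceed as follows.

1. I will make its non-template strand continuous and have its activator provide the missing upstream stretch of template. I will build the first gene that way too, since I have no use for a delay.
2. Before running the cascade, I will test the green-releasing transcript with each nick and with an intact promoter. I will use equimolar activator, include activator-free samples and take all the enzyme from one batch.
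3. I will record when release begins and when it reaches halfway. A final reading could show all the green tiles free in both designs and tell me nothing about when they became available.
4. I will avoid slowing the second stage by other routes. Lowering its gene concentration would delay it, and cutting the linking toehold from 6 to 3 nucleotides would roughly double its half-time. I also won't economise by dropping to 1 U/µL polymerase, where the cascade is sluggish with either nick.
5. I will run the full cascade, follow both colours over time and then image the tubes to check the mixing.

If the nicks give matching curves with my transcript, gene concentration and toehold length are what I will adjust. I will stay at 30 °C, because I can't assume the same ranking at 37 °C.

I am ordering both cascade genes with the break in the template strand.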